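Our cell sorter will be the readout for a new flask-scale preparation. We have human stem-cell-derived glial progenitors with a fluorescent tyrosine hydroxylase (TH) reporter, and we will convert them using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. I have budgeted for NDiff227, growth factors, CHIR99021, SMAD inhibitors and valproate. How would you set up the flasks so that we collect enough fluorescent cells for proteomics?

Your biggest gain will come from the medium. From day 3, fill the flasks with B27/Neurobasal plus growth factors, continuing doxycycline, and strike CHIR99021, the SMAD inhibitors and valproate from the budget. Your planned recipe produces neurons from glial progenitors, but only around a tenth as many express TH. Both the base and the additives need changing, even though CHIR99021 is useful in fibroblasts. The size of the gain is not well established, so compare reporter-positive counts from small flasks first, and verify them by TH staining.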